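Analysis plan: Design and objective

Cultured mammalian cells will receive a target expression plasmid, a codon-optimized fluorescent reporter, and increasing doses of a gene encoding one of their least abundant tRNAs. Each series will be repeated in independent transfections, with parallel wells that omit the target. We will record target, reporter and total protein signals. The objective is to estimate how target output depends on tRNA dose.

Both expressed proteins will be analyzed as outcomes. For each, we will calculate signal per unit of total protein, express it relative to zero dose, and average across transfections.

The reporter will serve as a denominator only if it is demonstrably unchanged across doses, with and without target. Codon content will not qualify it, because a scarce tRNA can stimulate reporters nearly devoid of its codon, biasing the estimated effect downward. Evidence for this is limited to tRNA-Thr(UGU) and GFP in HEK293 cells, so the wells lacking target will test our own combination.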